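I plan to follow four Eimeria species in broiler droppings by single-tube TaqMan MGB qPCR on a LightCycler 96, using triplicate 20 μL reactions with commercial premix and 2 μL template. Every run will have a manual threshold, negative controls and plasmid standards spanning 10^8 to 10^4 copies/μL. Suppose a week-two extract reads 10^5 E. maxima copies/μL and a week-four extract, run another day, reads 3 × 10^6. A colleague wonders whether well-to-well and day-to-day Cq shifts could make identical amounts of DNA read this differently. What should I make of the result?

Your two readings differ 30-fold, which is about five cycles at good amplification efficiency. Both sit within your standards, and even the lower one puts 200,000 copies in the well, so random sampling of template is negligible. Replicate wells at this level usually agree within roughly 0.2 to 0.3 cycles. A different threshold or premix batch might move a whole run by a cycle, but it moves that day's standards too and largely cancels. The shifts your colleague has in mind might leave a 1.5- to 2-fold error, far short of 30-fold.

If the result were wrong despite good controls, I would look at what clean plasmid cannot show, which is suppression within the week-two extract itself. Faecal inhibitors, or a much more abundant Eimeria species competing in the same tube, could delay the E. maxima signal. However, a five-cycle delay is severe, would usually come with flattened curves, and is unlikely with a proper faecal extraction. If the curves look odd, a tenfold dilution should come up about 3.3 cycles later, and a much smaller shift would reveal inhibition.

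The standards also never pass through sampling and extraction. Oocysts are hard to break, droppings vary in water content, and sporulation during storage increases genome copies per oocyst. With consistent storage, sample mass and mechanical disruption, these might contribute a few-fold at most. They affect how you translate DNA into oocyst numbers, but not the comparison of DNA in the two tubes.

I would take the result as real: the week-four extract contains roughly 30 times as much E. maxima DNA, and ordinary well or run variation cannot explain it. With matched sample handling, that indicates substantially greater shedding at week four, which fits the usual build-up of coccidia in a broiler flock.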